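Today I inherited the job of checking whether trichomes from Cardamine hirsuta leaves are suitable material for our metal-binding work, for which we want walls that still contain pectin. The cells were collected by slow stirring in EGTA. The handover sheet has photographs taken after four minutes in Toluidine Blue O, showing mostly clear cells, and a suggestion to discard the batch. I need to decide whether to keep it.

I can't reject it on those photographs. Stirred Arabidopsis trichomes look like this after a brief stain yet turn pinkish purple in an hour, while vortexed ones need only five minutes. Slow entry into intact walls is the probable explanation, though it isn't proven. I don't know the timing for Cardamine, so I have to find it.

I'll wash some cells into phosphate-buffered saline, dispense 20 µL lots with a cut tip, and add 20 µL of 0.02% (w/v) dye to each. They will sit in a drawer for 5, 30, 60 or 120 minutes before I mount them and count purple, faint and clear walls in bright field. I'll judge the batch only once the purple fraction stops climbing.

A bead-vortexed portion will tell me whether the dye is good. I also want a portion in Ruthenium Red, since red walls would point to pectin that Toluidine Blue is missing. If that and the long stain are both weak, I'll suspect extraction and request a uronic acid assay. Good color would justify keeping the batch, although it wouldn't rule out some loss.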